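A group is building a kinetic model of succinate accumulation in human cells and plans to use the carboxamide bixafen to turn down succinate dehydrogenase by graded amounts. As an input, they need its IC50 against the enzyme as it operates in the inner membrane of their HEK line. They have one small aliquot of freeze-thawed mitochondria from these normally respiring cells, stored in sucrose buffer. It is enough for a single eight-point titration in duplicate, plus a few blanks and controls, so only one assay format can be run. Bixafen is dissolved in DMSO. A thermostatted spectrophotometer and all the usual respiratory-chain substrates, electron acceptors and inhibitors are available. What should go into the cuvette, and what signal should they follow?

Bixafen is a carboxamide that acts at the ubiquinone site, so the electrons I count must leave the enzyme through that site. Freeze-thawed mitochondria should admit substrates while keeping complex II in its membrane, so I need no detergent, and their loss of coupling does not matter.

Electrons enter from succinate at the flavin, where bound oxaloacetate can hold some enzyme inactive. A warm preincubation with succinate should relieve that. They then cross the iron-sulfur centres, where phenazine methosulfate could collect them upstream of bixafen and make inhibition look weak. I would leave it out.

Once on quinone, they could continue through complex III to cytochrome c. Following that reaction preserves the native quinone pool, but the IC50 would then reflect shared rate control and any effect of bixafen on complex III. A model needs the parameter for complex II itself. But at what quinone level should that parameter hold? The group wants the enzyme working on its own membrane pool. Isolating complex II with decylubiquinone and DCPIP would add a substrate for the very pocket bixafen occupies. For simple competition, IC50 equals Ki times (1 + [Q]/Km), so that format risks making the drug look too weak. I cannot calculate by how much, and one titration would give no way to correct it.

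Interference at complex III is easier to handle. Glycerol-3-phosphate feeds the same quinone pool while bypassing complex II, so a few control cuvettes can expose it.

I would therefore measure succinate:cytochrome c reductase with no added quinone and no antimycin. Each cuvette gets equal mitochondria in 20 mM phosphate, pH 7.4, at 37 °C, with 10 mM succinate, 3 µM rotenone and 0.3 mM cyanide. After preincubation with vehicle or eight bixafen doses from 0.01 to 30 µM in constant DMSO, I would add 50 µM oxidized cytochrome c and follow the rise at 550 nm. My two controls would be a 20 mM malonate blank and 20 mM glycerol-3-phosphate replacing succinate, with and without bixafen near the midpoint. I am fairly confident in this format, though its IC50 describes the linked reaction.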